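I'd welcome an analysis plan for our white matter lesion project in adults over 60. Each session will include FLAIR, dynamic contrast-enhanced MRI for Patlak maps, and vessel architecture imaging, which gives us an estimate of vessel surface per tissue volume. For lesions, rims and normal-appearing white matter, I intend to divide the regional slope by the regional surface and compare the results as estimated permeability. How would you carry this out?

When leakage is slow relative to blood flow, the Patlak slope (PS) approximates permeability multiplied by vessel surface per tissue volume. Trouble arises when someone reads PS alone as permeability, or adjusts for plasma volume (vp) as though it were surface. Your protocol estimates surface separately, so your division addresses the right quantity and your interpretation is reasonable.

1. Register the FLAIR, Patlak and vessel architecture maps, so that numerator and denominator describe the same tissue.

2. Outline lesions and rims, and select normal-appearing white matter at a similar depth between cortex and ventricles. Apply identical masks to every map.

3. Obtain regional PS and vp from the Patlak relation: tissue concentration = PS × the time integral of plasma concentration + vp × plasma concentration.

4. Extract the surface per tissue volume, S, from the vessel architecture data for each participant and region.

5. Calculate estimated permeability as PS divided by S. With PS in inverse minutes and S in square centimetres per cubic centimetre, the result is in centimetres per minute.

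6. Plot PS, vp, S and the ratio across the three tissues. Laboratories differ on which way slope and vp move in lesions and rims, so read the directions from your own maps. Lesions can have fewer, wider vessels and less surface, which means that estimated permeability can be raised even where the slope changes little.

7. Compare the ratios in a repeated-measures model, with tissue as a fixed effect and participant as a random effect. Give the lesion and rim contrasts with confidence intervals. You don't need vp as a substitute for surface, because surface is already in the calculation.

8. Tabulate the regional components beside the ratio, so that readers can see what drives each difference.

Proceed as you proposed, and call the outcome estimated permeability.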